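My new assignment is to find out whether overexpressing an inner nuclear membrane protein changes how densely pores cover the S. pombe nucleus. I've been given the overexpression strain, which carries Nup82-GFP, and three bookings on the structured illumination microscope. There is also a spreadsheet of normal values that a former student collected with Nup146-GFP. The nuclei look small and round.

What I'm missing is an empty-vector strain with Nup82-GFP. The spreadsheet can't be my reference, because spot counts depend reproducibly on which nucleoporin is tagged. Being neighbors in the pore, or looking equally bright, doesn't make two markers equivalent.

1. I'll make that control and establish a Nup82-GFP wild-type baseline from independent cultures, imaging the student's strain alongside. Marker dependence is documented only thinly, so I need to see its direction and size here.

2. All three sessions will include fresh control and overexpression cultures, compared in mid G2. Counts rise through interphase and also wander between replicates.

3. I'll pick the brightest voxel repeatedly, each time masking a spheroid 320 nm across and 625 nm deep, until I reach 25% of the nuclear maximum. I'll inspect the overlays and lock the settings.

4. Density will be spots divided by convex hull area. Up to 10% of spots can go as strays if that raises the fraction on the hull. If any nuclei turn lobed, I can't trust their areas.

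5. I'll divide every density by that session's Nup82-GFP control mean. These ratios, across replicates, are my answer. A confirming marker would need its own control and ratios, and I'd avoid basket proteins that many pores lack.

6. For absolute numbers, I'll process simulated nuclei with our blur and noise and divide counts by the recovered fraction. Losses of roughly 10–30% are expected at 4–7 pores per square micrometer, and clustering makes them worse. The corrected figure still has to carry the marker's name.

7. I'll compare any change with total nuclear fluorescence per area, background-subtracted and taken before reconstruction. If only the spots decline, clustering is a candidate. Should the two markers disagree, a two-color strain with spots matched within 250 nm would test whether they see the same pores.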